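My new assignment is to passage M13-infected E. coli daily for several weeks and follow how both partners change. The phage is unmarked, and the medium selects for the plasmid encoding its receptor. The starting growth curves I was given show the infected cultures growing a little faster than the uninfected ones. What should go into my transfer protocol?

That growth advantage tempts me to trust simple dilution, but infection is inherited imperfectly, and most lines could lose the phage despite keeping the receptor plasmid. At every transfer I will add uninfected ancestor, freshly grown from frozen stock, as about 1% of the cells, so the phage has new hosts. Controls get the same addition. Since a line can stay fast after its phage has gone, I will also spot each population's filtrate on a susceptible lawn every five passages and at the end.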